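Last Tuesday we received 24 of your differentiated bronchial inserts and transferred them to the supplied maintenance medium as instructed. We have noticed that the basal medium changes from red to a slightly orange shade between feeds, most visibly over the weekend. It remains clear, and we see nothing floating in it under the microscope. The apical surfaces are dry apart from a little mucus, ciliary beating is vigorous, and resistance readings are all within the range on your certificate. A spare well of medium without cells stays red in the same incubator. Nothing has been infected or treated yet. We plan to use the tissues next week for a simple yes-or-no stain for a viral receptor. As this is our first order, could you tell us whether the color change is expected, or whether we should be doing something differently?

Yes, this is expected, and you don't need to change anything. The medium contains phenol red, which shifts from red toward orange as living cells release lactate and other acids. The weekend shows it most because that is the longest gap between feeds, and your cell-free well stays red because nothing is metabolizing in it. Clear medium, vigorous beating and resistance within range all indicate healthy tissue.

Until you stain, carry on with the usual care:

- Change the basal medium every two to three days at the recommended volume. Feeding late on Friday and early on Monday keeps the weekend gap short.
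- Keep the apical surface exposed to air. A little mucus is normal.
- Contact us if the medium turns cloudy or bright yellow overnight, or if resistance drops sharply and medium leaks onto the surface.

For next week's stain, rinse the apical surface with warm PBS for about 10 minutes before fixing, since mucus can trap antibody and raise the background. It is also worth setting aside one insert as a control without primary antibody, so that you can tell a faint positive from the tissue's own background.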